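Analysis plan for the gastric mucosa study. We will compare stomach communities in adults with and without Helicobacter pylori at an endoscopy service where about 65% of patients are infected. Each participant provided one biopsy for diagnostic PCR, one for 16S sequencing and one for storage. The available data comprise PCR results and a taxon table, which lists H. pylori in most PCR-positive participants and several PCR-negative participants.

Before fixing groups, we will test the stored biopsy of every PCR-negative participant with H. pylori reads by separate extraction and replicate, species-specific qPCR. Colonization is patchy, so even a sensitive PCR can miss it, and at this prevalence discarding the reads could leave infected people among the controls. Because the confirmation rate for this organism cannot be assumed, only confirmed participants will be reclassified. Blanks and participants negative by both methods will be tested alongside them, and comparable positivity will halt reclassification. Original labels will be retained for a sensitivity analysis.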